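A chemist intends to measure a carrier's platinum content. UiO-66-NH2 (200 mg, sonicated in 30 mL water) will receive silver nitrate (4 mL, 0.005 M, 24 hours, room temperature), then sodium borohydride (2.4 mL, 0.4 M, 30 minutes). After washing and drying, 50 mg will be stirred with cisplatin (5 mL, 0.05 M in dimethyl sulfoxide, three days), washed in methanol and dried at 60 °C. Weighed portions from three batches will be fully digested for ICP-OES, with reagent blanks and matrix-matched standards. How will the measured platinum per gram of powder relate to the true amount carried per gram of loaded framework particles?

The measured platinum per gram of powder should match the true amount per gram of loaded particles, within ordinary analytical error of roughly a few percent.

Complete digestion puts all the platinum into solution, and ICP-OES measures it regardless of its original ligands, including any dimethyl sulfoxide that has replaced chloride. Blanks account for reagent background, and matrix-matched standards account for the effects of acid and zirconium. Unbound platinum complexes leave with the loading solution and washes, so the dried powder being weighed is the loaded carrier itself.

The silver makes little difference to that mass. Only 20 µmol, or about 2.2 mg, is added to 200 mg of framework, so even complete retention contributes about 1%.

One might wonder whether the framework survives its treatment. Dimethyl sulfoxide is generally well tolerated by UiO-66-NH2. Borohydride is the harsher step, since at roughly 26 mM it makes the water alkaline, and 30 minutes could remove some linker and reduce crystallinity. To bias this measurement, however, the damage would have to make the weighed powder differ from the particles whose loading is wanted. Dissolved linker is washed away before loading, and the analytical portions are weighed after all processing is finished. Any damage could change how much platinum the particles take up, but the true and measured contents would change together. Crystallinity is a separate property that this calculation does not rely on.

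The chemist can therefore multiply the blank-corrected concentration by the digest volume and any dilution factor, divide by the dry sample mass, and report milligrams of platinum per gram of loaded particles, as the mean and standard deviation of the three batches.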